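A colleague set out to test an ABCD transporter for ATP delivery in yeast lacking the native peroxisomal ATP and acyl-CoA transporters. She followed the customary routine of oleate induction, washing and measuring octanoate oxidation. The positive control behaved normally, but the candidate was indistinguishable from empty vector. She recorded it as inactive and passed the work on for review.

This negative is inconclusive. Oleate supplies oleoyl-CoA, which appears to compete with ATP and hides ABCD2 and ABCD3 activity despite washing. An Ant1p or ABCD1 control works regardless. She should regrow candidate and vector strains overnight on 2% ethanol, omitting oleate and Tween 80 and using an oleate-independent promoter such as CTA1. Such cells oxidize enough octanoate for the assay. Because competition is only inferred, she should also add the candidate's preferred fatty acid to parallel cultures and see whether any gain over vector diminishes.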